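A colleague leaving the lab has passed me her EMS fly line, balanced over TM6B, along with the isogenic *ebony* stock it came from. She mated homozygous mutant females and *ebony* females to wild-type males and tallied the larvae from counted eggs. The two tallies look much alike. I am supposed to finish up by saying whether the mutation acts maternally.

Matching tallies can arise when an inbred parent's embryos arrest almost immediately and a mutant's fail later. I therefore need TM6B sisters as well as *ebony* mothers, although sisters alone could exaggerate the effect by masking background defects. I will DAPI-stage timed embryos from all three, locate any parental arrest, and compare mitotic cycles with and without embryos stalled there, excluding them from every genotype. If the controls then agree and the mutant lags both, a maternal effect is supported. Failure at the same stage would require outcrossing or rescue.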